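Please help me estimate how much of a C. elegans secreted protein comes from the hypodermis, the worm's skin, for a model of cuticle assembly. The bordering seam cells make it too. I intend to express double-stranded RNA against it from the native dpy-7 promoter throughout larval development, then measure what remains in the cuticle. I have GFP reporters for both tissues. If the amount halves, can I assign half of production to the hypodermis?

Your promoter is also faintly active in dividing seam cells, which could inflate the hypodermal share. Replace it with hypodermis-specific dpy-7syn1 and begin in a standard strain. In C. elegans, hypodermal GFP hairpin RNA sharply reduces hypodermal fluorescence with no visible loss of the seam's scm::GFP.

Experience with spread is mixed across labs, so pilot a GFP hairpin against both reporters. Should the seam fade, repeat in sid-1 animals, which cannot import silencing RNA.

That sparing may not extend to your gene, so count its transcripts in both tissues. Fit the model once seam counts prove unchanged, allowing for incomplete hypodermal knockdown.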